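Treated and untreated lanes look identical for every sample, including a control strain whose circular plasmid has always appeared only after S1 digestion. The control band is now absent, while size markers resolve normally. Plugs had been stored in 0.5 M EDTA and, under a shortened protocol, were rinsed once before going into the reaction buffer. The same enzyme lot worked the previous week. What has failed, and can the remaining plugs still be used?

The S1 digestion has most likely failed because carried-over EDTA chelated the zinc it needs. One rinse removes little from a plug stored in 0.5 M EDTA. The remaining plugs should be fine.

1. Wash slices four times for 30 minutes in 10 mL of 10 mM Tris, pH 7.5, with gentle rocking.
2. Equilibrate twice for 15 minutes in S1 buffer containing zinc, which also restores the acidic pH.
3. Digest in fresh buffer with your usual enzyme amount and time. Extra enzyme risks smearing once the EDTA is gone.

Try the control first, with and without S1. If its band returns, process the rest. If not, make fresh buffer and try another enzyme aliquot. Keep unused plugs in EDTA at 4 °C.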